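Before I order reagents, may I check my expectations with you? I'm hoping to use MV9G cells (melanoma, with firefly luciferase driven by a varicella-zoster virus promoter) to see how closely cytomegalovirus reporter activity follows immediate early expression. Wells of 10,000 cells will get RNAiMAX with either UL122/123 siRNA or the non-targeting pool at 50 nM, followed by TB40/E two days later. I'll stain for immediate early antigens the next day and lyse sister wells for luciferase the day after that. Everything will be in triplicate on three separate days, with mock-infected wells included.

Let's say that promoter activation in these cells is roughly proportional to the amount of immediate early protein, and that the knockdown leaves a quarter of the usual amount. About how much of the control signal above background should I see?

I'll start with what makes the light. Luciferase accumulates when the varicella-zoster promoter is activated, and herpesvirus immediate early proteins, cytomegalovirus IE2 especially, are broad transactivators, so a response across viruses is reasonable. UL122/123 encodes those proteins, and the siRNA is in place before infection. The reporter therefore sees reduced activation from the start, with no earlier pool of induced luciferase to hide the knockdown.

Could the siRNA lower the light without silencing its intended target? At 50 nM some off-target activity is possible, and the non-targeting pool wouldn't reproduce sequence-specific effects. But to distort this result seriously, it would have to cut reporter output or cell number by something like half. That is unlikely without a good match to the luciferase transcript or visible toxicity. If it happened, mock-infected wells given that siRNA should lose basal signal too, and if the viral knockdown had failed, I'd see dim lysates alongside undiminished antigen staining.

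I also wonder what would remain with no immediate early protein at all. Basal promoter activity is removed by subtracting the mock wells. Incoming tegument proteins could add some activation, but a floor of 10% of the induced signal would only move the answer from 25% to about 33%, and your proportionality assumption implies that any such floor is small.

So I'd expect about 25% of the control signal above background, a roughly fourfold drop. I'd calculate it as infected minus mock for the UL122/123 siRNA, divided by infected minus mock for the non-targeting pool. The raw ratio will be higher because both readings include basal light. For the comparison with staining, I'd use total antigen intensity per well, since counting positive cells would score dim and bright nuclei alike.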